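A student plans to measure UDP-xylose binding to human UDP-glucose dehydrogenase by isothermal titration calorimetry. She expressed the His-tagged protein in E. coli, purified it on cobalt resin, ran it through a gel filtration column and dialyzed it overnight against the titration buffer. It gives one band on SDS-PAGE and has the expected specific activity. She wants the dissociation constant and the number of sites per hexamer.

**1. Can she assume that the binding sites are empty?**

No. Roughly three quarters of the subunits are likely to hold UDP-4-keto-xylose, an E. coli metabolite that mimics UDP-xylose. It survives salt washes, dialysis and gel filtration, and neither gels nor specific activity reveal it. Her titrant would have to displace it, distorting the heats and making binding look weaker.

**2. How should she prepare the protein?**

She should reload it onto cobalt resin and wash with glycerol-free 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, until the nucleotide peak at 260 nm has passed. Twenty column volumes is a starting guess. She then elutes with 300 mM imidazole in 50 mM phosphate, pH 7.8, and dialyzes.

**3. What shows that it is ready?**

She scans an imidazole-free aliquot at about 7 mg/mL, boils it for one minute, cools it, centrifuges it and scans the supernatant. For a 1 cm path, nucleotide molarity is supernatant A262/9,820, and subunit molarity is (original A280 − supernatant A280)/50,600. Their ratio should approach zero. Otherwise, she extends the borate wash.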